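In at least one active-site variant of cytochrome c nitrite reductase, given nitrite and little reductant, adding an NO donor and waiting another hour gives two to three times the heme nitrosyl EPR signal obtained by freezing at 30 minutes without donor. Occupancy is then about full. Simply reducing and freezing gives a usable spectrum, but sacrifices half or more of the signal.

The main product, a five-coordinate nitrosyl, forms slowly, with a half-time of about 30 minutes even in excess weak reductant. With limited reductant and no donor, it reportedly fades about as fast as it forms, probably because the enzyme releases NO and turnover exhausts the reductant. The donor might push NO dissociation back toward the bound form, but this is unproven. Excess NO could instead make new nitrosyl directly from ferric heme, and the extra hour may account for part of the gain.

A workable start is to incubate 60 µM enzyme anaerobically with 2 mM nitrite and 120 µM reduced indigo tetrasulfonate at pH 7 for 30 minutes. Then add 30 equivalents of the NO donor DEANO (1.8 mM) and incubate for 60 more minutes before freezing. The treatment may lower the share of a minor six-coordinate form. For approximate occupancy, compare the double integral of a nonsaturated 100 K spectrum with 100 and 200 µM Cu-EDTA standards.

Some other active-site variants give similar spectra with this recipe. Dilute variant enzyme with a large excess of hexaammineruthenium(II) converts fully within two hours without donor, but the oxidized ruthenium's EPR signal overlaps the enzyme's. Strong reductants such as reduced methyl viologen can carry the reaction on to ammonium. With weak reductant, the wild type forms a six-coordinate nitrosyl within a minute without donor.

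Use the donor and the extra hour by default for similar variants with limited reductant. The benefit is unproven for the wild type, other heme proteins and nitrosyls that stay six-coordinate, so check those first.

Prepare two capped anaerobic 1 mm cuvettes with 10 µM enzyme, 2 mM nitrite and 20 µM reduced dye. At 30 minutes, add 300 µM DEANO to one and an equal volume of its solvent to the other. Record spectra for another hour, correcting for dye and nitrite. In this enzyme, five-coordinate nitrosyl raises absorbance at 375–380 nm, and six-coordinate near 423 nm. If the donor clearly gives more nitrosyl, use it and freeze at the plateau. Otherwise, omit it and adjust the time or amount of weak reductant before scaling up.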